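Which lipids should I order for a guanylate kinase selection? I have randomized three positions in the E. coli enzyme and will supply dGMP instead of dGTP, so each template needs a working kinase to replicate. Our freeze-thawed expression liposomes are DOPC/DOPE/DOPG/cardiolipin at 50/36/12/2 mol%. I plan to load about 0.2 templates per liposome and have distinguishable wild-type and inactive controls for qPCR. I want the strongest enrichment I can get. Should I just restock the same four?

**Accepted answer:** Order cholesterol too, and start with DOPC/DOPE/DOPG/cardiolipin/cholesterol at 35/25.2/8.4/1.4/30 mol%. With your present blend, inactive templates can replicate substantially when producer liposomes are nearby, probably because guanine nucleotides escape in spite of their charge. Sparse loading separates the genes but does nothing to confine their products. Cholesterol makes the bilayer less permeable and may roughly double enrichment per round.

Check this before using your library. Make one liposome batch per control, finish all thawing, and set up wild type alone, inactive alone, and an equal mixture, all with DNase outside. Calculate each template's amplification as E^(Ct_start − Ct_end), using its qPCR factor per cycle for E. Any reproducible boost the inactive template gets from mixing points to cross-feeding.

Replicate this with both recipes, and take the one with the best wild-type-to-inactive amplification ratio in the mixture and sufficient DNA recovery. Some feeding will probably remain, and 30% is a starting value that has not been optimized. Finally, try premixed templates, lowering the DNA concentration if enrichment falls.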